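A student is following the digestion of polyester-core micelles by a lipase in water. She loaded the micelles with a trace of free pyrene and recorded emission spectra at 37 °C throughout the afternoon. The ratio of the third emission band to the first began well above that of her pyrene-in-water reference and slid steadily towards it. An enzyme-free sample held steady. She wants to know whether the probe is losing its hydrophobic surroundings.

Pyrene's first band strengthens relative to its third in polar surroundings, so I_III/I_I moves from the starting environment's value towards the final environment's value. In pyrene end-labelled poly(ester amide) particles, the start is already water-like, about 0.61, and degradation raises the ratio, sometimes through an early peak. Here, free pyrene starts well above the water reference, so its initial surroundings are nonpolar. Transfer to water must therefore lower the ratio. Calculate R(t) − R(0), compare it with the enzyme-free sample, and read the fall as usual: pyrene is losing its hydrophobic surroundings.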